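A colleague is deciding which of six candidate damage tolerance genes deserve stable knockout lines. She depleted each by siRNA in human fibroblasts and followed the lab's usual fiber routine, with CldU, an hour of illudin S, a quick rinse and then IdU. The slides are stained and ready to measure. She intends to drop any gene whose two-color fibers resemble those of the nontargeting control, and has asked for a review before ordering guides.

These slides cannot justify dropping a gene, because IdU went on too early. Illudin S goes on affecting replication for hours after washout, most likely because cells have to activate it before adducts form. Straight after exposure, even tolerance-deficient cells may show only slight shortening. She could discard the very genes she is looking for.

She should repeat the experiment with a wait before the second label.

1. Include the nontargeting control and a polymerase κ depletion, and prepare a vehicle dish on the same schedule for every siRNA.
2. Record the undamaged baseline with 25 µM CldU for 30 minutes, then wash.
3. Apply 50 ng/ml illudin S for one hour.
4. Wash, and incubate for three hours in medium containing neither drug nor label. This is the change that matters most.
5. Apply 250 µM IdU for 30 minutes, rinse in cold PBS and harvest.
6. Compare the two length distributions in each sample, summarizing them as median IdU divided by median CldU.

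She must also give up scoring only two-color fibers. Over four unlabeled hours, forks move on, finish and start, so adjacent tracks need not belong together. That is a price worth paying to see the defect.

Vehicle ratios should sit near one. The treated nontargeting sample may do so too, which is why she needs shortening in the polymerase κ sample to show that the drug worked.

The evidence for three hours is limited to one fibroblast background. If hers differs, she should first try zero, one and three hours and keep the shortest wait that clearly separates her controls. Stretching it toward six hours risks mixing slowed forks with collapsed ones.

Once the controls behave, she can order guides for genes whose depletion reproducibly lowers the treated ratio below that of the nontargeting sample.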